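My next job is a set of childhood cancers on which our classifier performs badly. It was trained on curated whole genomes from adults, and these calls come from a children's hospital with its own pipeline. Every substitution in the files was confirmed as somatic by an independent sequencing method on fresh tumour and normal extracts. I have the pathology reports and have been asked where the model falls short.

With unfiltered calls, I would first hunt for a single recurring false substitution, since one can cause most of a collapse. These mutations are all independently confirmed, though, so deleting a prominent class would only discard real biology.

I'll do the normal error analysis. That means checking which diagnoses the model was trained to recognise, building a confusion matrix, and comparing mutation burdens and spectra with the adult data. Childhood tumours often carry fewer mutations, and the hospital's caller may miss some, so I'll also plot accuracy against mutation count.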